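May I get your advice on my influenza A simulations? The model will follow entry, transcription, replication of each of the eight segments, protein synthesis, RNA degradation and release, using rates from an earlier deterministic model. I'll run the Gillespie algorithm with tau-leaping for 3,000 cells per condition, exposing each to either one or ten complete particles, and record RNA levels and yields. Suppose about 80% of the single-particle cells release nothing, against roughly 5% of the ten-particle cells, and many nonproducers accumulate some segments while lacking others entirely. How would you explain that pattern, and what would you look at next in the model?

I notice that one particle supplies just one copy of each segment. If entry fails, nothing replicates. If one segment decays before being copied, it is lost permanently, while the others can still accumulate provided polymerase and nucleoprotein are available. Ten particles supply spare copies.

Could 3,000 runs be too few? The standard errors are about 0.7 and 0.4 percentage points, negligible beside a 75-point gap.

I also consider that tau-leaping and deterministic rates suit abundant molecules, whereas these infections begin with single copies. Leaping that treats scarce species exactly handles this, and extinction occurs in exact simulations too. Rates fitted to averages may constrain early losses poorly, but that affects the percentages more than the pattern.

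I would therefore explain the result as failed entry plus random early segment loss, buffered at higher input. Ten independent attempts would all fail about 11% of the time, so 5% suggests some complementation between particles. Next I would classify nonproducers by failed entry, segment loss or delay, recording when each segment disappears relative to its first complementary RNA. Switching off degradation of incoming segments should largely remove the missing-segment class while leaving entry failures, and a subset of exact Gillespie runs should reproduce the original proportions.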